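Checks that rely on one principle can all be fooled at once. Yeast growing beside a killer strain may show no clearing, no death stain and no drop in colonies, yet respond by elongating. Those three tests concern only inhibition or death, so their agreement cannot exclude a response that takes microscopy to identify.

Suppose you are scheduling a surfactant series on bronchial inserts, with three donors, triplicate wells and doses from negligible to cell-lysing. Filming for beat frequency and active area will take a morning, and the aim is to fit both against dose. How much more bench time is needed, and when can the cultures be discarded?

This schedule collects just one kind of evidence, leaving nothing to expose its faults. Area and frequency both depend on pixel fluctuation, as the yeast tests depend on growth or death. They can rebound in largely dead tissue, possibly from moving debris, and understate toxicity. Here, unlike in yeast, survival is the missing measurement.

Since area alone cannot validate frequency, reserve the afternoon and keep the inserts until their health is measured.

1. Collect basolateral medium for lactate dehydrogenase before filming.
2. Afterwards, wash, measure resistance and run resazurin.
3. Fix representative inserts before discarding the rest.
4. Apply a provisional cutoff of 50% of vehicle viability, checked beforehand against pilot histology.
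5. Omit inserts below it from both fits when another health measure confirms destruction.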